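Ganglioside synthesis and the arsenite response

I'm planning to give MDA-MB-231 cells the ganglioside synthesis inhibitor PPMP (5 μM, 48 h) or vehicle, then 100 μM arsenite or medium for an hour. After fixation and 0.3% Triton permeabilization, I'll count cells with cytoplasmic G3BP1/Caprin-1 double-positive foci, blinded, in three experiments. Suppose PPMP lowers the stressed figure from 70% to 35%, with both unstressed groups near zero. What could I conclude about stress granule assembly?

Stress granule immunostaining was established in adherent cultured cells and relies on fixation retaining the granule proteins and on enough spread cytoplasm to resolve foci. MDA-MB-231 cells meet these requirements. Although PPMP changes membrane lipids, granules have no membrane and their proteins are fixed before Triton is added, so differential extraction is unlikely to erase them from half the positive cells. Marked rounding or toxicity could interfere with scoring, but it would have to be extensive and would be evident in the images.

The more substantial limit is what PPMP inhibits. It blocks glucosylceramide synthase, upstream of gangliosides and many other glycosphingolipids, and can cause ceramide to accumulate. Either change could plausibly affect the stress response over 48 hours. This leaves the observation intact but limits its attribution to gangliosides.

The result would support the conclusion that PPMP pretreatment impairs arsenite-induced stress granule assembly, halving the proportion of cells with visible granules at one hour, without inducing granules itself. One dose and time cannot distinguish delayed assembly from a raised stress threshold or a lasting defect. An arsenite dose and time series, with eIF2α phosphorylation, puromycin incorporation and G3BP1 and Caprin-1 levels, would help locate the affected step. A specific role for gangliosides would require confirming their depletion and reproducing the effect by GM3 synthase knockdown, or reversing it with added gangliosides.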